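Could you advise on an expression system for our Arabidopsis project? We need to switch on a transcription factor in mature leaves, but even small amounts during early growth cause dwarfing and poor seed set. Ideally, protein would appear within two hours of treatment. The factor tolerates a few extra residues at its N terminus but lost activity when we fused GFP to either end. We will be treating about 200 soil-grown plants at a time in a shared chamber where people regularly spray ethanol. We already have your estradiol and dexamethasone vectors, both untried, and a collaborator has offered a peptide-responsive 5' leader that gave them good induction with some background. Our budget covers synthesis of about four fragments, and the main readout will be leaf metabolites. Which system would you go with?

I would use dexamethasone, provided your vector is a two-component system such as pOp6/LhGR driving the untagged factor. It is usually tight and works well on soil-grown plants. Transcript can appear within an hour or two, but protein by two hours needs confirming. If the vector is GVG, be more cautious, as that activator can itself cause growth defects and defence responses.

Estradiol is my fallback, and my first choice if you only have GVG, although delivery to mature leaves is less even. A direct GR fusion would act faster but is risky given your GFP results. The leader's background could bring back the dwarfing, and the chamber rules out ethanol induction.

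Spend one fragment on the coding sequence, clone it into both vectors and transform in parallel. Use a second for a version with a single N-terminal HA tag to time protein appearance, and reserve the rest. Screen about 20 lines per construct for normal growth and seed set first, then for induction.

Start by spraying 10 to 30 µM dexamethasone with about 0.01% Silwet L-77, from a DMSO stock, outside the shared chamber. Sample a pilot at 0, 1, 2, 4 and 8 hours. For metabolites, include mock-treated plants and treated activator-only controls, and stagger spraying in randomised blocks so that harvest delay and time of day are matched.

Revisit the leader only if both vectors fail, since the peptide may itself alter metabolites. If it switches between two closely spaced start codons, try catching more ribosomes at the first by combining a strong Kozak context with about 15 extra nucleotides between the starts, leaving only the second in frame with your factor. This may not suit every leader, so check background and induction with luciferase first.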